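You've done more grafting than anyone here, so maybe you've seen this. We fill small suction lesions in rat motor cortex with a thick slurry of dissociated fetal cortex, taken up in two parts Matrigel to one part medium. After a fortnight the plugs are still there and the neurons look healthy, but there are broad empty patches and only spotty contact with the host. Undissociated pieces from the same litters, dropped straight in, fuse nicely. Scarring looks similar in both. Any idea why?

I'd suspect the Matrigel is too concentrated. At two parts in three, it may be too stiff for cells to spread through, so they gather into clumps, leaving patches of bare gel, or holes as it resorbs. Your pieces arrive at tissue density and touch the host directly, and the similar scarring argues against a glial barrier.

Try one part cold Matrigel to four parts medium, at about 500,000 cells/µL. Thin as that sounds, it can set in a small cavity, and even one to two can leave gaps. Wait for bleeding to stop, wick away fluid, fill, and allow 10 to 30 minutes to set. This is a mouse recipe and results vary between labs, so pilot 1:3, 1:4 and 1:5 with your lot.

The other candidate is early death after dissociation, which healthy neurons at a fortnight wouldn't exclude. If starting viability is below about 85%, shorten the digestion, include DNase and triturate less.

To separate the two, first stain spare sections for laminin and DAPI. Laminin-rich patches without nuclei point to leftover gel, although empty holes could be either. Then compare the dilutions with your current mix in a few rats, checking cleaved caspase-3 at two days and fusion at two weeks.

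If gaps persist, pellet at about 300 g for five minutes and load the paste with a wide-bore pipette under a little Matrigel or Gelfoam, budgeting more embryos per rat. Or reaggregate the cells overnight in low-attachment wells, or simply use pieces if the experiment doesn't require dissociation.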